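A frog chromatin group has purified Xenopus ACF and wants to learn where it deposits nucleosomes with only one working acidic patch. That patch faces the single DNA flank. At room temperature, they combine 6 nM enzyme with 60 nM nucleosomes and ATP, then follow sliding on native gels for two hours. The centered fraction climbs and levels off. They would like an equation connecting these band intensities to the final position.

ISWI motors move octamers toward the intact patch, so the expected path is start → center → far end. Approximating the steps with rates a and b gives the centered fraction:

C(t) = a[exp(−bt) − exp(−at)]/(a − b).

When b is much smaller than a, early data reduce to 1 − exp(−at), which is also the curve for permanent centering. A two-hour fit therefore cannot establish the destination.

Here b should be small, because sliding slows as the DNA ahead shortens. Dimer occupancy also cannot exceed enzyme/(2 × nucleosomes), or one twentieth. Departure from the center could take days.

To expose it, increase both t and b. Take samples from one minute onward, including 4, 17, 48 and 90 hours, with an equally long no-ATP control. Simultaneously, follow 150 nM ACF from 15 seconds. Require agreement among late times several-fold apart and the excess-enzyme product, then locate the octamer by cross-linking. Continuing change supports only a direction.

This timescale is borrowed from qualitative Drosophila evidence, so let a frog-enzyme pilot decide whether less time suffices.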